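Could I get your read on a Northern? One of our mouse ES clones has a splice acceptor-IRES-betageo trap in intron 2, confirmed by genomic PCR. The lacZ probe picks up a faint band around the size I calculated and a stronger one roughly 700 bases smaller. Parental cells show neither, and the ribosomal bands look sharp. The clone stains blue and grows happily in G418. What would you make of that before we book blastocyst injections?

I'd hold the booking until you've identified the smaller transcript. My best bet is a differently spliced fusion: a cryptic acceptor just before betageo would remove the IRES and linker, roughly your missing 700 bases. Staining and resistance prove neither correct splicing nor disruption.

- Recheck your calculation against known isoforms, then run 5' RACE and RT-PCR from exon 1. Put the antisense primers near the start of lacZ, since IRES primers could miss the smaller transcript. Sequencing should reveal exon skipping, cryptic splicing or an alternative promoter.
- If the junction is correct, check across the cassette for a deletion, and use 3' RACE for early polyadenylation.
- Run a neo Southern to exclude a second insertion, which your PCR would miss.

With one insertion intercepting the gene's main transcripts, through either acceptor, inject after karyotype and mycoplasma checks. Otherwise, choose another clone.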